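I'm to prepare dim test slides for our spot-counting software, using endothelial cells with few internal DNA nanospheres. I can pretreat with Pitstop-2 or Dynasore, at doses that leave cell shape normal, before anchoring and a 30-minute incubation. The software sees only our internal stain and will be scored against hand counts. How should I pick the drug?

Rounded cells would spoil the outlines, but these doses preserve shape. What gives me pause is judging inhibitors by an endpoint that several processes feed. Clodronate meant for a mouse's abdominal macrophages kills liver ones too, so the wrong population can get the credit. Similarly, these pretreatments reduce nanosphere attachment, even with synthetic anchors, and the loss can pass for blocked entry.

That misleads only if I use the decrease to say something about entry. My comparison is between software and a person counting the same image. Binding will probably fall, but a cell with five spots has five spots however it came by them.

I'll try both drugs, look at the internal stain alone, and take whichever gives sparse, countable spots.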